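An imager tracing brain pathways with manganese would naturally expect distant targets to light up last. Yet after a tiny injection into mouse cortex, brainstem targets can brighten within hours and fade by morning, probably because clearance overtakes a dwindling supply.

My other reading concerned yeast mutants that make few of the DNA breaks needed for chromosome pairing in meiosis. Hold them in a long arrest and some build the pairing structure after all, probably because breaks keep accumulating. In both cases, a late observer finds only the remainder of a large effect.

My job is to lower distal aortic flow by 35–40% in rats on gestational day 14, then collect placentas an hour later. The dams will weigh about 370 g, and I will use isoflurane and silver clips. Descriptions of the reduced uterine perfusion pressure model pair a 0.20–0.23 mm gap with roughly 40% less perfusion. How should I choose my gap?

That description carries no time, and an undated figure may describe a system that has already recovered. Clipping corresponds to the injection, and tissue flow days later to the morning scan. Like the arrested yeast, the dam probably makes up some of her deficit. Perfusion could also mean pressure, which is another quantity altogether. I could end up attributing the damage of near-occlusion to a moderate restriction.

The size of the error is something I have to look up: a 0.23 mm clip cuts distal aortic flow by about 85% on placement. I will start at 0.43 mm, an older calibration value, with 0.38 and 0.48 mm in reserve. In pilot dams, I will record with a transit-time probe below the clip site for ten minutes before clipping and five after, adjusting in small steps until flow falls by 35–40%.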